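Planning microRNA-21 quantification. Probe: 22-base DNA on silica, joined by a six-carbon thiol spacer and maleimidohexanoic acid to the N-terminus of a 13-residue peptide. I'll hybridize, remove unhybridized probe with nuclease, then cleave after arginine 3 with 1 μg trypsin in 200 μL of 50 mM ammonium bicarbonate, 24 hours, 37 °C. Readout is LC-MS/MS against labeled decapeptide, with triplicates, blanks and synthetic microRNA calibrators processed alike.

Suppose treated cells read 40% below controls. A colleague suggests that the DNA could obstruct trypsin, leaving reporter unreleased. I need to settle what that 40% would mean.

I'll start with what the DNA does besides capturing the microRNA. It places a bulky, negatively charged duplex near the cleavage site, which could slow trypsin. But two flexible six-carbon linkers and the first residues separate it from that bond, and 1 μg of trypsin, roughly 40 pmol, has a full day to work. More importantly, every surviving probe has essentially the same structure, whether its microRNA came from treated cells, controls or calibrators. If only half the reporter were released, all three would be halved and the calibrated result would stand. To create this drop, release would have to be 40% less efficient specifically in treated samples, and I see no reason for that after hybridization, nuclease treatment and washing. Crowding at higher occupancy would, if anything, shrink the difference, and would show in the calibration curve.

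Next I consider the silica and tube walls, which can adsorb both trypsin and released peptide. Those losses could reduce sensitivity, but the surfaces are the same throughout. The calibrators share the losses, and the labeled decapeptide corrects for those occurring after its addition. I would expect this to matter only near the quantification limit.

Then there is the warm, mildly alkaline bicarbonate. Over 24 hours it can open the succinimide ring of the maleimide linkage or allow a little deconjugation. That chemistry lies on the N-terminal side of arginine 3, however, so trypsin still releases the same decapeptide, residues 4 to 13, with the same mass. Any slow degradation of the reporter itself would also be shared by the calibrators.

I would therefore read the result as about 40% less microRNA-21 in the treated samples, given matched RNA input and readings within the calibrated range. Obstruction by DNA could lower the absolute signal, but it would not explain that difference, and I would keep the digestion as planned.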